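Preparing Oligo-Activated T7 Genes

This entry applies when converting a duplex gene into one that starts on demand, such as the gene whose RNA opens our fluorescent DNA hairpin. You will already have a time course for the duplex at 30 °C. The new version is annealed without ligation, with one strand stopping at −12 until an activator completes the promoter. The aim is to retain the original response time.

1. Order the non-template strand as one piece containing the upstream docking arm, full promoter and transcribed region. This choice matters most. Although it seems natural to protect the strand that the polymerase reads, a non-template nick at −12 roughly doubles the wait, while a template nick costs little.
2. Order a template strand covering the transcribed region and promoter, with its 3′ end at −12. This leaves the switch incomplete until activation.
3. Add at least one equivalent of an activator that supplies the remaining template bases and binds the arm stably, so that every gene can turn on.
4. Run both nick placements with intact and activator-free controls. Use one transcript and enzyme batch so that differences reflect the promoter. A slower non-template nick is expected and does not alone justify reannealing.
5. Record onset and half-response times at up to about 100 nM DNA and 1–4 U/µL polymerase, because saturated endpoints hide rates.
6. Remeasure after changing the temperature, nick position, promoter variant or polymerase, because this guidance rests on only a few constructs.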